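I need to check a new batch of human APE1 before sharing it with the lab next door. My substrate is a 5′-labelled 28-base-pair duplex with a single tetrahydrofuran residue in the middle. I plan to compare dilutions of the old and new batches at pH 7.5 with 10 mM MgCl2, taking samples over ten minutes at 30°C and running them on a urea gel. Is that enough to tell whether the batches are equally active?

Yes, go ahead with that plan. Standard buffer gives false negatives with lesions such as peptide-thiazolidines, which need low magnesium and longer incubation. Your lesion is tetrahydrofuran, which APE1 cuts readily at pH 7.5 with 10 mM MgCl2, so a second buffer is unnecessary. There is also no attached peptide to trace with a 3′ label. Start around 0.1 nM enzyme, include an enzyme-free lane, and dilute further if the reaction finishes too early. Calculate product as a fraction of lane signal and compare initial rates at equal protein concentrations.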